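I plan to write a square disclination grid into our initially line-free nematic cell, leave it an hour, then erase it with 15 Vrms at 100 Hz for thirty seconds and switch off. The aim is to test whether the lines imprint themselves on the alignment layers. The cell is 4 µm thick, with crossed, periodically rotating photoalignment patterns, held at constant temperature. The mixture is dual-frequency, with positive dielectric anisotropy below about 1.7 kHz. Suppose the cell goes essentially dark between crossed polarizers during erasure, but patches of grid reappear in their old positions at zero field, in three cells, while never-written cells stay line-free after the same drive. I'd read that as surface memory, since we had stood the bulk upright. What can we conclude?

Your reading requires the erasure to remove every trace of the grid from the liquid crystal itself, leaving only the surfaces to remember it.

The drive should certainly stand the bulk upright. At 100 Hz you are well below the crossover frequency, and the darkness would confirm that the field is effective. Your never-written cells would also show that the drive and photoalignment pattern do not generate a grid by themselves, while three cells would make chance unlikely.

But does upright mean free of defects? Assuming a threshold of one or two volts, 15 V across 4 µm gives an electric coherence length of roughly 0.1 to 0.2 µm. Distortions are squeezed into regions about that thick, including layers at each plate where the director still turns toward the anchoring direction. A disclination or collapsed wall could survive at that scale while the cell looks essentially dark.

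Topology gives it a reason to survive. A half-integer line cannot fade away through smooth reorientation. It has to annihilate with another, shrink away as a loop or leave the sample, and pinning may prevent that within thirty seconds. At switch-off, surviving segments could then expand into visible patches of grid in their old positions. Never-written cells have no such remnants, so they would stay clear under either explanation.

You could therefore conclude that writing leaves something that survives this drive, but you could not yet attribute it to altered alignment layers. Imprinting remains possible, and so does incomplete erasure.

I would compare your hour-old grids with grids erased immediately after writing, and repeat both with much longer erasures. Hidden remnants should allow even fresh grids to return, and may dwindle as erasure lengthens. Recurrence that grows with dwell time and resists prolonged erasure would favour imprinting, although gradual pinning could mimic it. Until then, report the result as recurrence of the grid after field treatment, with surface memory unproven.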